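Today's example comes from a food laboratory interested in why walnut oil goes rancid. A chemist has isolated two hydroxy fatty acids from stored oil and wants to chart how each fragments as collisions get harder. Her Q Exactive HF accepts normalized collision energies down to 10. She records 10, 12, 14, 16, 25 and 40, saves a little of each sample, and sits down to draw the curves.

A quick fit would claim six energies' worth of knowledge when she may have only three. Why? On this instrument, closely related lipid mediators often produce an unchanging spectrum below about 18. Her four lowest settings may be repeats, and many different curves could pass through what remains.

We cannot be sure that number holds for her compounds, so she compares replicates at 10, 18 and 20. If the first two differ, her low points are useful. If all three coincide, she searches higher. If change starts after 18, she adds 22, 24, 27 and 32, sampling most tightly where the spectrum begins to move.

Next she extracts peaks within 5 ppm, divides by the scan totals, and drops points below that edge. Each ion gets its own shifted log-normal in energy E:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

She fits the four parameters from several starting guesses, holding σ and E+δ positive, and checks the residuals. Remember that the computer will happily draw this curve below the edge. She should report only the part above it.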